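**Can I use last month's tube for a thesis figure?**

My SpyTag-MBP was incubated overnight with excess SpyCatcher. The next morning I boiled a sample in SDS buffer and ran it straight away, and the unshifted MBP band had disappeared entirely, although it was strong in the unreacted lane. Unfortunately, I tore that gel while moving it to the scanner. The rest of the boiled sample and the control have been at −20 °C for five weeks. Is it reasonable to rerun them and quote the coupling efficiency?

**Best answer:** Yes, go ahead. Storage is a concern when a boiled sample still contains both unreacted partners, since they may continue joining and inflate the result. Your same-day gel showed that the tagged MBP was already used up, so the spare SpyCatcher had essentially nothing left to capture. Thaw the tubes, load equal amounts of MBP, and calculate 1 − U/U0 from the unshifted bands of the sample (U) and control (U0). If the sample's unshifted band is still absent, report coupling as complete within the detection limit of your stain.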